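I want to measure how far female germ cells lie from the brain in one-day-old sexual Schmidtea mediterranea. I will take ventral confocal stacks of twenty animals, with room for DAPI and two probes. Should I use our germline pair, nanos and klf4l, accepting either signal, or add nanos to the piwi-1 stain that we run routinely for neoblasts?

Your first option lets a single positive signal decide what an object is. Wherever something else carries that signal, its properties get attributed to your target. Chromatin researchers meet this when they call proteins enhancer-bound from a histone mark that also occurs around repressed promoters, and so put some promoter proteins in the wrong class.

For you, the misfiled objects would be other nanos-expressing cells beside the brain, and their positions would be reported as germline anatomy. At this age, about 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic. You would measure roughly 2.5 times too many cells, although the dorsolateral male region has no such excess.

Accepting either nanos or klf4l removes none of them. Requiring klf4l is no cure, since it marks only about 56% of female germ cells.

Take your second option. Check that neoblasts stain clearly at the depth you score, then measure distances only for nuclei surrounded by both nanos and piwi-1 in individual optical sections.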